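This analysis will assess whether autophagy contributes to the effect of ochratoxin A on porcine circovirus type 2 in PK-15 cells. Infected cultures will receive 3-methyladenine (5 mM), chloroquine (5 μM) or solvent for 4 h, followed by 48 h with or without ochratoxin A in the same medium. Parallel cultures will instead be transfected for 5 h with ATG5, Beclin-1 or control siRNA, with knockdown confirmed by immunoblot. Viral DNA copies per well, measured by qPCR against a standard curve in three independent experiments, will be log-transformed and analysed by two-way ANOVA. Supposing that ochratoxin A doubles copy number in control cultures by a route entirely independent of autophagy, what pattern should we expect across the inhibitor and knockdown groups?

Let's draw log copy number on the vertical axis and join each group's values without and with ochratoxin A. The control line rises by 0.30 log10 units. If autophagy supports baseline replication, blocking it lowers both ends of the line, but an independent doubling still gives the same rise. We might see 100 become 200 in controls and 40 become 80 after knockdown.

Now we ask what could change that slope. The inhibitors stay on for 52 hours, and neither is specific. Prolonged 3-methyladenine also inhibits class I PI3K and can slow growth, which matters for a virus that needs S phase. Chloroquine alters endosomal processing and could even raise the baseline. However, each drug is present at both ends of its line, so proportional effects cancel.

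Selective cell loss with inhibitor plus toxin would not cancel, because we measure copies per well. To erase the doubling, the combination would have to remove about half the productive cells beyond the two separate effects. Nothing given suggests that much synergy, although a smaller loss is plausible with 5 mM 3-methyladenine, and parallel cell counts would reveal it. Leftover inoculum DNA could also flatten a line, but only if replication fell so far that input became a large share of the signal, which partial inhibition is unlikely to achieve.

So we expect roughly parallel lines, with ochratoxin A giving about twice the copies of the matched toxin-free culture under both inhibitors and both knockdowns. The ANOVA should show an ochratoxin A effect, possibly an inhibitor or siRNA effect, and little or no interaction. Lower absolute counts in the blocked groups would not, by themselves, mean that autophagy mediates the toxin's effect.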